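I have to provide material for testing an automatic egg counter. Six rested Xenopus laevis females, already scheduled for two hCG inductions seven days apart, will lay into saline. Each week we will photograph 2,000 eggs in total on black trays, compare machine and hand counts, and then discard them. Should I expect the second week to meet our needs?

Colleagues will fear that the ovaries will be empty, but 2,000 eggs is less than one typical clutch, and we have six females.

Still, this is a quick return to the same source, and such a return can deliver the full quantity with a smaller share that functions. In these frogs, egg number holds after a week while cleavage probably declines, for reasons unknown. Someone needing embryos would plan on two-thirds of the first week's proportion.

Our eggs may well be less fertilisable too. But they will never meet sperm, and an egg that couldn't cleave still counts as one egg on a tray.

I expect roughly the same total as in week one, with large differences among females and plenty to spare. I'll book the same six frogs and the same trays, and photograph 2,000 eggs again.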